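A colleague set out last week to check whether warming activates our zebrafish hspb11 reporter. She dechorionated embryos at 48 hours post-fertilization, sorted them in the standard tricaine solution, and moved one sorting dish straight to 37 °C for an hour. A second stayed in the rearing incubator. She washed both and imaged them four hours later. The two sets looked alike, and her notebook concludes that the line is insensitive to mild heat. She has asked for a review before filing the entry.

Repeat the heating hour with no tricaine in the dish. Warmth appears to induce this reporter indirectly, by driving the muscles into hyperactivity, and the sorting solution would have kept them quiet for precisely that period. Washing afterward could not restore the missed stimulus. Matching images are what a perfectly responsive line would be expected to give under these conditions, so the notebook's conclusion should wait.

For the repeat, sort the embryos without anesthetic and distribute them among four dishes of 20–30. Dishes A and B contain plain medium, while C and D contain about 640 μM tricaine. Put A and C at 37 °C for one hour, leaving B and D at rearing temperature. Small wells are acceptable for keeping embryos in place, provided their tails can move. Verify that A is livelier than B, and then wash all four alike.

Allow 4–5 hours for fluorescence to develop. Only then should A and B be anesthetized. Image all the groups in the same posture with fixed settings, and measure the trunk, taking muscle and notochord together.

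Compute mean A divided by mean B to obtain the induction, and mean C divided by mean D to test its reliance on activity. If the first is clearly above one and the second is close to one, the original result was a false negative.

Two further checks can sharpen the interpretation. A muscle calcium indicator should show taller or more frequent spikes in warmed, unanesthetized embryos. Birefringence under polarized light assesses damage, which brief heating is not expected to cause visibly.

The revised entry should stay modest, because this explanation rests on one line, one anesthetic and one heat regimen. It leaves open hotter treatments, later imaging, endogenous transcripts and a contribution from Hsf1. Paralyzing embryos by an unrelated method would help distinguish lost activity from other effects of tricaine.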